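When does a second measurement fail to be a second opinion? Light sensors at two spacings can report the same drop in a working muscle's oxygen, yet both understate it, probably because each also samples the overlying fat.

Seabed cores and sledges can likewise agree that a clam species is tiny while both miss its largest members, which may be rare or deeply buried. More stations with that gear help little. A limitation built into every measurement survives any comparison among them.

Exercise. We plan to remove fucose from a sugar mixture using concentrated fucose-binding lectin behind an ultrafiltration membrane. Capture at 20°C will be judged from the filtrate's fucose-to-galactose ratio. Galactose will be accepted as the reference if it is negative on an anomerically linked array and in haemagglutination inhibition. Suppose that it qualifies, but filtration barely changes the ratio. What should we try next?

Solution. The reference is trusted because two tests concur, so ask what neither could reveal. Like the two spacings or the two samplers, the assays differ while sharing a limit. The array excludes pockets that enclose the anomeric hydroxyl, and inhibition ignores sites that do not hold red cells. If the lectin retains both sugars, their ratio may hardly move, and we would abandon a capture method that works.

A separate site requiring free sugar is invisible to both assays and can hold galactose as tightly as the known site holds fucose. Measure both affinities in solution before changing the process. Use calorimetry with 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar, subtracting dilution heats. If galactose binds, replace it with a reference whose titration is flat at two temperatures.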